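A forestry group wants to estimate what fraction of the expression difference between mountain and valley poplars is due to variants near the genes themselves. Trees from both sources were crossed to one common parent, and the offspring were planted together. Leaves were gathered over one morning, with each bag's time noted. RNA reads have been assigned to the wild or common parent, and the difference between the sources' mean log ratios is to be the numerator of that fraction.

Write each allele's log2 expression as a baseline plus a slope times collection time t. Subtracting the common allele from the wild allele gives

log2 ratio = c + bt,

where b vanishes only if their slopes match. Subtracting the source means gives

observed difference = true difference + b × (gap in mean collection time).

The numerator therefore contains drift, which can touch more genes than ancestry does. Interleaving the sources closes the gap. Estimate the numerator by precision-weighted regression on source, block, team and, allowing for curvature, cubic order within team. If the sources were gathered consecutively, declare it confounded and collect again.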